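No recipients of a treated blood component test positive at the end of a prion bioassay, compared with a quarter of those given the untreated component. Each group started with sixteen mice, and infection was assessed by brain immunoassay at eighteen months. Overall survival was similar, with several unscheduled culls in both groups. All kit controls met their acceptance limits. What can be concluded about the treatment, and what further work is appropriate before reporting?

The result is encouraging, but it does not establish that the treatment reduces infectivity. Even if every mouse was evaluable, 0 of 16 versus 4 of 16 gives a two-sided Fisher's exact p of about 0.10. The exact 95% confidence interval for the treated group extends to about 21%, so substantial residual transmission remains possible.

First, account for every unscheduled cull, including its date, reason, clinical signs and test result. If only eighteen-month survivors were tested, infected mice may have been missed, and similar overall survival would not reveal that. Test any stored tissue from the culls. Untested mice, and those lost too early to become positive, should not count as negatives. Show how including or excluding them changes the result.

Next, check the negatives. Passing kit controls shows that the assay ran properly, but a negative brain does not exclude early, peripheral or atypical infection. After intravenous vCJD blood, even healthy-looking mice can have PrP deposits confined to the spinal cord, and sick mice can have transmissible disease without detectable abnormal PrP. This may not apply to other strains or routes.

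Have coded samples from both groups examined by histology, PrP immunohistochemistry and an amplification assay validated for the strain, such as PMCA or RT-QuIC. Include spleen and fixed cervical, thoracic and lumbar cord, and confirm the four positives by a second method. Otherwise negative mice lacking cord sections are indeterminate. Any mouse with unexplained neurological signs or lesions deserves a neuropathologist's review, ideally alongside age-matched unexposed controls, and remains a suspected case even if amplification is negative. Recalculate with spinal and then suspected cases included, since shrinking protection would suggest atypical breakthrough. Also confirm that both groups received equivalent volumes from the same starting pool.

If the difference survives those checks and you need an efficacy claim, run an independent, adequately powered study. With 25% transmission in controls, 80% power needs roughly 30 evaluable mice per group for complete protection, or nearer 60 for a reduction to 5%, plus extras for losses.

Otherwise, report it as preliminary, using the actual denominators: “No tested recipients of treated material were positive by brain immunoassay, compared with a quarter of controls. The difference was not statistically significant, and residual infectivity cannot be excluded.”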